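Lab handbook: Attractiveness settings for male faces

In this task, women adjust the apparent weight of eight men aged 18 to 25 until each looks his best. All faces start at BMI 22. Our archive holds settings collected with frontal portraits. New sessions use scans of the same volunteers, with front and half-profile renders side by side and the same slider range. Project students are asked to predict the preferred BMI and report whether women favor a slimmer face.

1. Predict from sessions that used the same display format. If only portrait data exist, add about 1.4 BMI units for the scans. Two-view 3D faces are set heavier even when the men and slider are identical, enough to cancel the apparent preference for slimming. Changing raters or the faces behind the transform matters much less.

2. Give each rater both formats in randomized blocks, and average the scan-minus-portrait differences. The suggested offset comes from limited evidence on young white men, so we need a local value.

3. Test portraits and scans against 22 separately. A combined mean below 22 may be due wholly to the portraits.

4. Plot individual trials whenever the mean lies near the slider's center, and confirm that raters can see the change. Careless responses also average to the center.

5. Compare experimental conditions within a format, and test for an interaction with format. Otherwise a display difference can pass for a psychological effect.

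6. State the format beside every optimum you report, because nobody knows which better matches preferences in person.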